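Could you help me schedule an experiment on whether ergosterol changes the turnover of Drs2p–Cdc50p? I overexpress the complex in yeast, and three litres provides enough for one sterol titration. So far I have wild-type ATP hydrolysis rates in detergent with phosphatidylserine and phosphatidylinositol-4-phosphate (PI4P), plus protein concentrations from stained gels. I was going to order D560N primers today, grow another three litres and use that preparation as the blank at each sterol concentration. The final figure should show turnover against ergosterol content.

Order primers for E342Q too, and make that your inactive control. Changing the phosphorylated aspartate looks harmless, but D560N greatly lowers expression of both subunits, so three litres will probably leave you far short. E342Q disables dephosphorylation through the actuator domain while preserving Cdc50p binding and wild-type yield.

1. Grow small cultures of wild type and both mutants together. Blot equal amounts of total membrane protein for Drs2p and Cdc50p. If both are already scarce, no change of detergent or resin will recover the yield.

2. Purify each on a small scale. Load eluates representing equal culture volumes next to a wild-type dilution series. Loading equal amounts of Drs2p would conceal the shortage.

3. Calculate r as mutant complex per litre divided by wild-type complex per litre. Each titration needs 3/r litres. Expect about three for E342Q, and drop any mutant whose volume is impractical. The D560N evidence is qualitative and the cause is unsettled, so rely on your pilot for the number.

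4. At every ergosterol level, assay wild type and control with and without PI4P, keeping phosphatidylserine present. The difference is the complex's activity. Divide that rate, in moles of ATP per second, by moles of complex to obtain turnover.

5. Compare the rates without PI4P per volume of identically prepared eluate. Even a preparation that looks clean can contain another ATPase. Concentrating scarce D560N could multiply this background by roughly 1/r, making you subtract too much. Leaving it dilute is also inconclusive, because contaminants bound to the complex disappear along with it.

6. Accept E342Q when it shows normal amounts of both subunits, similar background and no PI4P stimulation. Confirm separately that it cannot restore cold growth to a drs2 deletion strain.

E342Q should still form a phosphoenzyme, so save D560N for any later experiment that must exclude one.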